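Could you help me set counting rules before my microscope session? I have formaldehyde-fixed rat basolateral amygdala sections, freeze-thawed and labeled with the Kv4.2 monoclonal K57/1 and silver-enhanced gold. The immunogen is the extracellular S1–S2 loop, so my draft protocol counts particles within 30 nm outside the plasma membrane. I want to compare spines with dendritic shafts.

Your rule could discard most of the signal. Despite its immunogen, K57/1 labels the cytoplasmic side in aldehyde-fixed rodent amygdala. The cause is unknown and the evidence is limited, so check your own preparation first.

1. Score both sides of cleanly cross-sectioned membranes.
2. Label parallel sections with an antibody against the intracellular Kv4.2 C-terminus.
3. Process knockout tissue identically.

If the inner particles match the second antibody and vanish in the knockout, accept them as specific. Then place your counting band on that side for both spines and shafts.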